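How much can one substitution take away? When the enzyme AMPK is made in bacteria, changing a particular cysteine also prevents it from phosphorylating itself, possibly because the reaction depends on that cysteine's oxidation. Its drug-binding pocket needs the phosphate for stability, so a healthy enzyme can appear defective.

Influenza polymerase offers a companion case. Two mutations each prevent it binding RNA caps, but only one speeds its movement. That one also sheds a host partner, probably part of the reason. In both proteins, an unplanned loss passes for the planned one.

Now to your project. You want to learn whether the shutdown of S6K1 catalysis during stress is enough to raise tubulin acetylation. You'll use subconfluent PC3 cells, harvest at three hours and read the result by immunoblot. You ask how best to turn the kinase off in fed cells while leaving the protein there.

Whatever you choose must remove one property and preserve those entangled with it. Your equivalent of AMPK's phosphate is Thr389, and your equivalent of the lost partnership may be support for acetylation. Lose that, and you could decide that acetylation needs catalysis.

So don't rely on PF-4708671, the obvious choice. It blocks catalysis but raises Thr389 phosphorylation, whereas stress lowers both, and it decreases acetylation in PC3 cells, perhaps by using up the dephosphorylated form. Instead, deplete S6K1 and compare re-expressed wild-type, kinase-dead, non-phosphorylatable and phosphomimetic versions, whose effects remain an open question. Include real stress, and blot phospho-Thr389 and phospho-S6 throughout.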